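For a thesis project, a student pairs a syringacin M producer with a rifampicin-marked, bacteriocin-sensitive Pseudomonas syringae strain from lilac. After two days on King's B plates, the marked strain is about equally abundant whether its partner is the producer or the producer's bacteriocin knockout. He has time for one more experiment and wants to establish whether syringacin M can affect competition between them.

**1. The usual next move is to boost expression with UV or mitomycin C. Why might that waste his experiment?**

Expression is probably not the limiting step. Syringacin M lacks a known dedicated lysis gene, so even induced cells may retain it and leave their neighbours unharmed. Evidence on induction is thin, however, and some other regimen might work.

**2. What should he do instead?**

He should release the protein by drying established co-cultures, then let them recover. Both 1:1 mixtures grow on filter discs for 16 hours at 28°C, on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. The discs spend 4 hours off the agar at room temperature, enclosed with saturated MgCl₂, which should kill about 99% of producers. They then go unrinsed onto fresh overlay plates until 48 hours after spotting. Counting before this regrowth can miss the effect.

**3. Which result would implicate the bacteriocin?**

The quantity log10(sensitive CFU with knockout / sensitive CFU with producer) should be positive for dried, regrown discs and near zero for undried controls. A fall after drying alone proves nothing, since desiccation is itself lethal.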